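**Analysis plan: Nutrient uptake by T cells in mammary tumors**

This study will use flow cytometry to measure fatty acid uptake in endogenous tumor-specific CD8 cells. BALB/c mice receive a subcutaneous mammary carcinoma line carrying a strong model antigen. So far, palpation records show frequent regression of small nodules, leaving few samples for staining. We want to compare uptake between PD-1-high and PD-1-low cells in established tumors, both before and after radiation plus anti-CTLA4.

The conventional fix is a heavier inoculum, yet the first wave of CD8 cells can still eliminate it. We will instead accompany implantation with one intraperitoneal dose of depleting anti-CD8 at 200 µg, which can permit growth in every recipient. Because the supporting evidence is limited to a pancreatic model, we will first compare establishment, growth and infiltration against isotype controls.

Sampling will occur at approximately three weeks, when endogenous CD8 cells should have rebounded, entered tumors in large numbers and acquired exhaustion markers. An early bleed and weekly follow-ups, stained with a noncompeting clone, will verify the timing. Slow recovery will postpone sampling within welfare limits.

Uptake will be compared between PD-1 subsets within the multimer-positive gate, with each mouse as one replicate. We will not assume that the recovered repertoire matches that of untouched animals.

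The therapy phase will include identically treated, undepleted mice, with tumor responses and CD103 on antigen-specific CD8 cells compared across groups. A short immune blockade at implantation can leave radiation plus anti-CTLA4 unable to cure. That risk remains unexamined for treatment begun three weeks after anti-CD8.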